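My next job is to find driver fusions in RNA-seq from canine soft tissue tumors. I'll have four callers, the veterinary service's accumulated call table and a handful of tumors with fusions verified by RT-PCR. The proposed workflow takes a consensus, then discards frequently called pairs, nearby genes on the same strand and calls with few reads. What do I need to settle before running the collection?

Consensus won't shield a fusion from the later frequency step. If a true pair looks common in the accumulated table, it goes out with the artifacts. That is known from a single human gene pair in synthetic material, so I need to check whether it happens with our dog data.

I'll assemble a list of known pathogenic pairs and let them skip the filters whenever two or more callers agree. My canine list may be short, and every driver missing from it remains vulnerable. With only four callers, I should also compare vote thresholds on the verified tumors.

Those tumors then get three runs: unfiltered, filtered, and filtered with the list active. For each fusion that vanishes, I'll inspect its table frequency, gene spacing and read count, since a read threshold can remove real drivers too. Anything lost to frequency joins the list. If nothing is, I'll keep the table, knowing that I have cleared only the pairs tested.

I'll run the collection with the list active and confirm rescued calls independently.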